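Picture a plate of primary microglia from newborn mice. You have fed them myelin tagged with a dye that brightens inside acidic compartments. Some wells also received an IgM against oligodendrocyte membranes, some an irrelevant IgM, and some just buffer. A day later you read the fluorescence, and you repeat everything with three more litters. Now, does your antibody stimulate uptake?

Divide straight away by the irrelevant IgM, and you could announce a stimulator that does nothing. That control can itself lower uptake. Suppose it halved the signal: an inactive antibody would appear to double it.

So, for each litter, divide the background-subtracted test signal by the buffer signal. Claim stimulation only if the confidence interval, calculated from log ratios and converted back, lies above one. Then compare with the irrelevant IgM to judge specificity. Evidence for this suppression is narrow, so check your own control against buffer, and report all three ratios.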